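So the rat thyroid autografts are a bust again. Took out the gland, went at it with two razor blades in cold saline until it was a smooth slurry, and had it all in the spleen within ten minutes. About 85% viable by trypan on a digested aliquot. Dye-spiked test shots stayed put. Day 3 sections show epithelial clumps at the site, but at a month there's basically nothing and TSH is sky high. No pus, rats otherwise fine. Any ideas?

You're probably mincing too finely. A slurry destroys follicles and their supporting stroma, so cells can pass trypan and linger for days without forming a lasting graft. The spleen restores blood supply quickly, so tiny pieces probably gain little in oxygenation.

1. Cut pieces of about 0.7 to 1 mm with a few clean scissor snips, as large as the spleen safely holds, and place them through a 16 to 18 gauge cannula. H&E on both preps will quickly show whether follicles survive the cutting.
2. Less likely, the deposit is starving inside a haematoma. Check your day 3 sections for clot and central necrosis, and if present, use two or three small, shallow deposits.

The size effect varies between labs and is uncertain in rats, so next time compare slurry with two fragment sizes at equal mass in a few rats each, with histology at two weeks and T4 and TSH at four to eight. If fragments fail too, try the kidney capsule or a sternomastoid pocket.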